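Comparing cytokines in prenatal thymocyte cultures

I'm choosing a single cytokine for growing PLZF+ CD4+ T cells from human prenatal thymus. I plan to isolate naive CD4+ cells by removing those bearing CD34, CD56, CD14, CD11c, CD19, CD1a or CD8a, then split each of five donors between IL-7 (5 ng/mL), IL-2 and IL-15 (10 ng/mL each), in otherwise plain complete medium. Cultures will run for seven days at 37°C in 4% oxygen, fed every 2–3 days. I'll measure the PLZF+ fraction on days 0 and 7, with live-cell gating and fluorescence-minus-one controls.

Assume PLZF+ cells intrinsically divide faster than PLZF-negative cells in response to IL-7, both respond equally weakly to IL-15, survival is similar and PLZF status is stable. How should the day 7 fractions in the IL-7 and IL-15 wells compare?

The day 7 PLZF+ fraction should be higher in IL-7 than in IL-15. It should rise above its day 0 value in IL-7 and stay close to that value in IL-15.

With similar survival and stable PLZF status, the fraction changes only when one population divides faster than the other. In IL-7 the PLZF+ cells have that advantage. As a rough illustration, if they start at 10% and double three times while the rest double twice, they finish at about 18%. In IL-15 both populations grow by the same small factor, so they stay at about 10%. The real size of the gap will depend on the starting fraction and the difference in division rates.

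Could the cells be stimulating one another's T cell receptors through MHC class II, making an apparent IL-7 effect partly a receptor effect? Human T cells can express class II, but mainly after activation. These are naive cells with no added receptor stimulus, and removing CD14, CD11c and CD19 cells takes out most professional antigen-presenting cells. Each donor's wells also begin with the same mixture. To overturn the comparison, any remaining contact signal would have to favour PLZF+ cells in IL-15 or cancel their advantage in IL-7, and you have specified equal responses to the first and an intrinsic advantage in the second. It therefore doesn't change the prediction.

Compare the wells within each of the five donors, since starting fractions will vary, and multiply each fraction by the live cell count to get the PLZF+ yield. Of these two cytokines, IL-7 is the one to choose for enriching PLZF+ CD4+ T cells.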